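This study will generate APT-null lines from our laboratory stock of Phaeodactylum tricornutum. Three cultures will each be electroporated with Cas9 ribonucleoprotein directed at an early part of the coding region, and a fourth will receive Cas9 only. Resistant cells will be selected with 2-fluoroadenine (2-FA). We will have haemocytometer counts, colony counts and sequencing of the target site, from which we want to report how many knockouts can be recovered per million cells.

The primary estimate will come from half-salinity L1 plates containing both 10 µM 2-FA and 5 µg/ml adenine. Omitting adenine would understate what is recoverable, because it markedly helps fresh knockouts establish colonies without undermining selection. Its toxicity to the parent strain and the mutants' missing salvage enzyme will not be treated as grounds for dropping it, since neither measures recovery after editing.

All samples will rest for two days without drug and then be plated in full across a range of densities. Counting will begin no earlier than day 14, followed by restreaking and sequencing of both alleles. The reported quantity will be:

Knockouts per million = colonies × proportion confirmed ÷ cells plated × 1,000,000.

Because little direct evidence fixes the size of the improvement, the first electroporation will be shared equally between supplemented and unsupplemented 2-FA plates. Cas9-only cells must give clear plates under both conditions, and any growth will be investigated before yields are interpreted. Viability will be assessed on additive-free agar. We will not describe the dose or rest period as optimal.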